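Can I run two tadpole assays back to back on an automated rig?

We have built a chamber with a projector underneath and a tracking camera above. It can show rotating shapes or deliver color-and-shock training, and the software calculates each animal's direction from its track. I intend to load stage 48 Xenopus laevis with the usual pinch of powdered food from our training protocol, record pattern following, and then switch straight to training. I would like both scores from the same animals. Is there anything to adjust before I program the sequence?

Split it into two sessions, and give no food for about 24 hours before the pattern session. Your pinch of powder belongs only in training. Tadpoles that have eaten their fill tend to stop moving, and a camera cannot extract a swimming direction from a stationary point.

What the software reports is (scorable animals / all animals) × (followers / scorable animals). If it treats stationary tracks as failures, you underestimate vision. If it filters them out, your sample shrinks, possibly without your noticing. Have it export both ratios.

The day before recording, finish feeding all groups and rehouse them in clean medium so there is nothing left to filter. Cancel all feeds until the recording is over, that morning's included. Rinse away any powder left in the equipment from training.

For the recording, load three to five animals per 15 cm dish. Project triangles that travel near the edge at around 18 degrees per second. At 15 minutes, label each track clockwise, counterclockwise or other, with stillness, collisions and center crossings counted as other. Flip the rotation, label again 15 minutes later, and average the two fractions that matched the pattern.

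Return the animals to food at once. Allowing a day or two of ordinary meals before the second session seems reasonable, though that interval is untested. Then feed just before loading and leave food in each arena for all of training, as hungry tadpoles fail at that task.

Validate the rig with sighted animals and, if possible, blind ones, which will sometimes match the rotation by luck. When sighted scores disappoint, inspect the stationary count and look for residual food before retuning the projector.

Treat 24 hours as a starting value drawn from practice with animals reared at 16°C. Warmer ones may get hungry sooner. A short pilot will show whether most of yours swim and remain in good condition.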